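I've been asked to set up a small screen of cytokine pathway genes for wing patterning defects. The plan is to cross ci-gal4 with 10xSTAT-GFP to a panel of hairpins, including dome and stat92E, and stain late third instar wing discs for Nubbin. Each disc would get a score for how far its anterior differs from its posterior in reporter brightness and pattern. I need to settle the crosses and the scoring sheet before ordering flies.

Each image will be the product of two things: what the hairpin does in anterior cells, and what those cells then secrete. JAK/STAT holds down its own ligand, Unpaired. With dome or stat92E knocked down anteriorly, upd expression climbs, and posterior cells, which can still respond, signal above normal. They lose mirror expression and form ectopic Nubbin-positive wing tissue. My proposed score would inflate the anterior loss and treat a real posterior phenotype as the standard.

So every batch needs a driver-only cross, raised in parallel and imaged at the same settings. My sheet gets three columns: anterior GFP over control anterior GFP, posterior GFP over control posterior GFP, and the location of any ectopic Nubbin. I'll score the other hairpins that way too. A brighter posterior or ectopic Nubbin there rules it out as a baseline.

For anterior inhibition without the extra wing, I'll add UAS-domeΔCYT at 25 °C. This truncated receptor is considered weaker, so I'll verify that anterior GFP drops. I'm ordering it with the hairpins and calling all hits against driver-only discs.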